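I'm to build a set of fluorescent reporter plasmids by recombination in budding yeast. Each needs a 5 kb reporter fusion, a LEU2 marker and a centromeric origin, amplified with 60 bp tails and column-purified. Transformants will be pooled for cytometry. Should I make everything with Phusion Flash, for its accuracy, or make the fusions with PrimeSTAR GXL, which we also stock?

Either way, my only evidence of a good product would be one position on a gel. Related molecules that travel together get counted as the one I expect, inflating its amount. Antibody Fab preparations have this trouble: two heavy chains can pair into something Fab-sized that binds no antigen.

My equivalent would be a fusion lacking an overlap, about 1% short and unable to recombine there. Yeast can circularize marker and origin without it, so my pool would contain dark cells, which I might blame on poor expression.

None of that tells me which enzyme to pick. That comes from limited experience with another cassette, where Phusion Flash probably leaves incomplete ends, for unknown reasons, and GXL does better. Such losses can matter more than point mutations, so I'll start with GXL for the fusions despite its higher error rate, and let a test decide. I'll dilute every purified fragment and re-amplify with 20-mers matching the very tips, never the tailed primers, which would restore them. Controls will be water and, if I can borrow one, a finished plasmid. Any fragment that fails while the plasmid works gets remade with another polymerase and tested again.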